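A microbiologist would naturally assume that a normal drug-target sequence means a susceptible bacterium. But Mycoplasma bovirhinis, from cattle, often has a second, divergent version of the gene parC, which reference-strain primers miss. The mutation associated with low susceptibility may sit only there.

My reading on sugar chains ran similarly. Terminal galactose is scored by whether an enzyme removes it, but zebrafish egg chains can end in a galactose-on-galactose cap that resists the usual bovine enzyme, while ordinary controls digest perfectly. Both tests turn an unfamiliar form into an apparent absence.

Now for my own job.

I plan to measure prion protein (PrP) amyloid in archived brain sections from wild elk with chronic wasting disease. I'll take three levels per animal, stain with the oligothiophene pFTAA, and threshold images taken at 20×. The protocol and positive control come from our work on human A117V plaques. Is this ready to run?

Not yet. My control represents one form and my specimens another, so it could pass while the binding site I need is missing. The human plaques are my reference strain, and the elk cores might be the second gene or the capped chain. I could report too little amyloid.

I don't know that elk cores escape pFTAA. But even within humans, it can miss thioflavin S-positive cores in F198S cerebellum and stain a halo instead, probably amyloid-β (Aβ). Neither parallel warns of that, so merely seeing fluorescence won't satisfy me.

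For each region, I'll first stain neighbouring elk sections with pFTAA, thioflavin S, and elk-reactive antibodies to mid-region PrP and Aβ. I'll mark the thioflavin-positive, PrP-positive cores before opening the pFTAA images, and keep pFTAA only if it fills those cores.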